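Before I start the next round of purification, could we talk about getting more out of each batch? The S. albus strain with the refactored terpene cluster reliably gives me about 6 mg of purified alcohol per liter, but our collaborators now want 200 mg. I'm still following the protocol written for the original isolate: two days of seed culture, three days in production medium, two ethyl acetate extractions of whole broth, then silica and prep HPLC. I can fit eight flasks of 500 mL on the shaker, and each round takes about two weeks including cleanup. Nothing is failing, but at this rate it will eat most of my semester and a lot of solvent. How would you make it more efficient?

I'd spend one round on raising the titer and simplifying recovery, since at 24 mg per batch you otherwise face nine rounds. My first bet is adsorbent resin in the culture, which captures terpene alcohols that might evaporate or degrade and spares you extracting liters of broth. A later harvest also deserves a test. Replacement promoters, even nominally constitutive ones, can start production later and sustain it for days longer than native ones. That may not hold for your cluster, so check whether the titer is still climbing on day three.

1. Run a small screen in duplicate 50 mL cultures. Compare your current medium with two others, such as R5A and SG, each with and without 3% w/v washed HP-20 or XAD-16 added at 24 hours. Harvest at day five, with extra flasks of your current medium to sample daily from day two to seven, or until the titer levels off. Quantify crude extracts by GC or HPLC against your purified material.

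2. Scale up the winner, keeping flasks about a fifth to a quarter full, with baffles or springs for aeration. Harvest as its titer levels off, since it can fall afterward.

3. Collect resin and mycelium together and extract with acetone two or three times. Evaporate the acetone and partition the aqueous residue into a little ethyl acetate. Check the spent broth once before discarding it.

4. Start the next seed cultures while production is running, so the shaker is refilled on harvest day. Weekly harvests alone would double your output.

5. Store crude extracts at minus 20 °C and purify them in one or two pooled campaigns. Ask what purity your collaborators need, since silica followed by crystallization, if the compound is solid, may replace prep HPLC.

Also assay one batch before and after each cleanup step. If the crude contains much more than 6 mg per liter, fix recovery first. Keep the evaporator bath near 30 °C and avoid prolonged high vacuum, especially for a sesquiterpene alcohol.

At 15 mg per liter, you would need four batches. If the titer won't move, borrow a fermenter or more shaker space and grow about 40 liters for a single purification.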